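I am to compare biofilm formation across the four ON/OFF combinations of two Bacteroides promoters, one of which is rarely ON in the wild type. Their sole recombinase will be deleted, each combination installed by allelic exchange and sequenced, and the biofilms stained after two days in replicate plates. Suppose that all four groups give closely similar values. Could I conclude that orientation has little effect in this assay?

Uniform results from locked strains make me ask whether the strains really differ. Clones picked after a switch is disabled tend to inherit its commonest setting. That is why recombinase deletants often share one combination, and why people put the enzyme back on a curable plasmid to obtain the rest.

But that skew needs the orientations to be drawn by chance from a population. Mine will each be built deliberately, so their natural rarity has no way to bias the panel. I will run the assay as planned, and read tight agreement as showing little effect of orientation under these conditions.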